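A biochemist naturally assumes that the subunit bearing a probe is the one that reacted with it. Rabeprazole-type probes, however, attach through an exchangeable bond and can pass to a partner protein. The true target then looks faint while its partner looks reactive.

A marmoset breeder may similarly trust fluorescent sperm to identify a transgene carrier. Limited evidence shows that a carrier's brother can have glowing sperm without detectable transgene, possibly because sibling-derived immune cells deposit the protein. Both signals depend on history as well as on what now bears them.

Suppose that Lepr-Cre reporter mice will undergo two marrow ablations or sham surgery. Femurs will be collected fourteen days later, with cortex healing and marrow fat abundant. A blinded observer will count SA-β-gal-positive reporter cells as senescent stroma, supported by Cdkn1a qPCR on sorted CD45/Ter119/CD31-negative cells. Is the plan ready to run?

The plan reads present identity from an old mark, although the longer a mark persists, the more can change around it. The reporter corresponds to the probe, and adipocytes to the misleadingly labelled partner. No transfer needs blocking, however, because stromal cells simply keep the reporter as they become fat. The count will overstate stromal senescence, and qPCR cannot correct it, since the sorted fraction is mixed and lacks most mature adipocytes.

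The plan needs revising, because after repeated injury both SA-β-gal and p16 lie predominantly in the lineage's adipocytes. Add perilipin and LepR antibodies, on adjacent sections if necessary, and resolve cell ownership in z-stacks. For adipocytes and perilipin-negative, LepR-positive stroma separately, count all cells (N) and positive cells (P) per marrow area in each animal. More adipocytes at unchanged P/N indicates altered composition. A stromal claim requires higher P/N within stroma.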